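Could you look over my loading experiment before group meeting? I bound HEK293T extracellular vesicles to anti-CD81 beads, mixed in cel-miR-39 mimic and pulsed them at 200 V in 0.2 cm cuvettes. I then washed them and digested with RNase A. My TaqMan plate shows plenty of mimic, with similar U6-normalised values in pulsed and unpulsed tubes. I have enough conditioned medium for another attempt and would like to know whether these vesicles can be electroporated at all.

Reporting "no loading" would mistake an insensitive measurement for a negative result. Mimic clings to antibody beads through washing and digestion, and this shared background can swamp the difference between your tubes. Spend the remaining material as follows.

1. Suspend the washed EV-beads in half the final volume of electroporation buffer. Give them 5 minutes at room temperature with 25 µg/mL poly(A) RNA before they see any mimic. This is the essential change.
2. Keep the carrier in, top up the buffer and add mimic to 10 ng/µL.
3. Run 0, 200 and 600 V, corresponding to 0, 1 and 3 kV/cm. Keep pulses short and check buffer alone for arcing.
4. Move samples into 5 mM EDTA for 45 minutes on ice.
5. Wash once with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh solution for 20 minutes at room temperature.

These settings have narrow support, so keep one unblocked, unpulsed tube to verify that background falls. Among blocked samples, look for enrichment rising with voltage, then check encapsulation with detergent plus nuclease.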